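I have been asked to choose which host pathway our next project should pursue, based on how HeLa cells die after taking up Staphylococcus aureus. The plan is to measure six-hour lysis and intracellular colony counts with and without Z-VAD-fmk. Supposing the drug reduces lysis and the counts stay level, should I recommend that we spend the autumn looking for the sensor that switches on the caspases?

That search assumes caspases are needed, and rescue wouldn't tell me so. Z-VAD-fmk inhibits purified staphopain A too, and this bacterial protease makes infected HeLa cells die sooner. Level counts wouldn't reassure me, since a strain lacking it can cause far less early lysis at the same intracellular numbers. All I could write is "Z-VAD-fmk-sensitive death".

I'll first try infecting caspase-deficient and parental HeLa cells, leaving the drug out. I will recommend the sensor search only if the deficient cells survive better, or other independent evidence shows that killing requires caspases.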